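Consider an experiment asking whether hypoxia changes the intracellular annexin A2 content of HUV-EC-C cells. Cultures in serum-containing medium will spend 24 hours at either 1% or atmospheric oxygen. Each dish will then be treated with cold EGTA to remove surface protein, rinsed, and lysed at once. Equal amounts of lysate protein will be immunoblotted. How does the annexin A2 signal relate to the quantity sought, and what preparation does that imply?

Begin with where the protein is at harvest. A dish contains annexin A2 inside the cells, on their surfaces and in the medium. A blot reports only the pools that enter the sample.

For any pool, let T be the total amount and f the fraction clipped to shorter forms. Within the linear range of detection, the 36 kDa signal is S = kT(1 − f), where k reflects transfer and antibody response. For two samples on one membrane, k cancels, giving S₂/S₁ = (T₂/T₁) × (1 − f₂)/(1 − f₁). The signal ratio therefore equals the abundance ratio when the clipped fractions are equal, including when both are zero.

On the surface of these cells grown with serum, f is not zero. Two protease activities give fragments of about 33 kDa, and suppressing one leaves the product of the other. Bringing f close to zero for newly displayed protein takes 30 µM chymostatin together with 0.66 µM α2-antiplasmin during 24 hours of recovery from stripping in 2% serum.

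Now follow the proposed sample. The medium is removed, EGTA takes away the surface pool, and the cells are lysed immediately. Such lysate shows only the 36 kDa band. Thus f is effectively zero, and the expression reduces to S₂/S₁ = T₂/T₁. Inhibitors in the culture would have no fragment to remove from this sample.

The procedure follows directly. Expose the cultures to their assigned oxygen levels in ordinary medium. Elute with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, rinse, and lyse in routine buffer. Load equal protein, probe with a C-terminal antibody, and choose an unsaturated exposure. Divide each band by its lane's total protein stain, then divide the hypoxic value by the control value. Report that ratio, across independent cultures, as the change in intracellular annexin A2.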